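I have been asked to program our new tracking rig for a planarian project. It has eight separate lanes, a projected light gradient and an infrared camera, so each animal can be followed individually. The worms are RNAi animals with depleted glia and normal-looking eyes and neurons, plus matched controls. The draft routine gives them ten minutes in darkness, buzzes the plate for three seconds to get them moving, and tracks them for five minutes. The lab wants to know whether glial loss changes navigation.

This routine measures rested animals, in which glial loss may barely show, however precise the camera is. I cannot assume that a short buzz taxes the nervous system as prolonged activity does.

I will track each worm twice, starting at the lane center. Between runs, it will spend 20 minutes on an orbital shaker at 50 to 100 rpm, 25 to 30 centimeters beneath an LED lamp. Labeled, identical dishes will hold equal volumes, and I will monitor temperature. The dark period must go, because nobody knows how quickly the animals recover. Staggered loading will keep transfers short and uniform.

Spare controls will tell me whether those settings need lowering, and unstimulated worms run twice will reveal any effect of repetition.

The software will export position every minute, increasing toward darkness, even for worms that never finish. I will subtract each animal's baseline from its second run, then subtract the mean control change from the mean knockdown change, modeling worm and batch. A negative estimate means stimulation exposed a deficit. Speed and heading will help separate sluggishness from disorientation.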